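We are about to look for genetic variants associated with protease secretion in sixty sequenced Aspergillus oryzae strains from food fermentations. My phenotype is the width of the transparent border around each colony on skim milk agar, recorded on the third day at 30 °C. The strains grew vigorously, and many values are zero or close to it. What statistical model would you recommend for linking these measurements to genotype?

Remeasure the phenotype before choosing a model. This fungus can overrun its own clearing, so your zeros may reflect rapid spreading, and your associations could point to growth genes. An earlier endpoint may only replace that problem with too little accumulated enzyme.

The essential change is to follow 3 days at 30 °C with 7 days at 4 °C. Chilling all but halts the hyphae, while the protease they have released slowly digests the surrounding milk.

Support for those exact timings is limited, so start with a few fast and slow strains. Outline the colonies before chilling, and verify that they stop expanding, that a known secretor develops a border, and that sterile agar remains cloudy. Shorten the warm phase if free agar runs short.

Then run all sixty on one fixed schedule, with about 1,000 conidia per spot on uniform, nitrate-free replicate plates protected from drying. Record colony and clearing diameters, and take half their difference as the border width.

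Even these values may separate only strong from weak producers. Validate them against supernatant activity before fitting them as a quantitative trait.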